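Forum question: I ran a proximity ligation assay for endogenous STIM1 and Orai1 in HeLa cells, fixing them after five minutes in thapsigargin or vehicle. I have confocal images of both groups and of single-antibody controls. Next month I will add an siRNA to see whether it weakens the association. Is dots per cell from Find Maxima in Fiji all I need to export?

Best answer: Store depletion clusters these proteins, which can make dots bigger without making them more numerous. A flat count therefore need not mean unchanged association, and maxima detection loses size. Run Analyze Particles with one threshold and no watershed, exporting count, integrated intensity and mean dot area (total positive area divided by count) per cell. Before starting the siRNA work, choose whichever measure most reproducibly separates thapsigargin from vehicle. Counts rise in some labs and not in others, for untested reasons, so let your own controls decide.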